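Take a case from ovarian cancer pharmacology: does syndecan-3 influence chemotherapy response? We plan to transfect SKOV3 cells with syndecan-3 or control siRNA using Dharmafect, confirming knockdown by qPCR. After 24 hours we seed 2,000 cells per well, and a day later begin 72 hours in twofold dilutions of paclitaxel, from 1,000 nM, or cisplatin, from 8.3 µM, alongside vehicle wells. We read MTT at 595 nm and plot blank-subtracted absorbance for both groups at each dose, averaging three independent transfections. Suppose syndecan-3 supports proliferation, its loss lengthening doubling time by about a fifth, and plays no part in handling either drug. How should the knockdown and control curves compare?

MTT absorbance reflects the number of metabolically active cells in a well, so it records growth as well as drug killing. We seed equal numbers, but the cells then grow for four days before we read them. Could slower growth alone separate the curves? If controls double roughly every 32 hours, they complete three doublings while knockdown cells complete two and a half. That leaves about 30% less signal without any drug, which is easily visible.

We therefore expect the knockdown curve to lie below the control curve in vehicle and at low doses of both drugs, with the gap narrowing as higher doses suppress both groups. This resembles sensitisation, although drug handling is unchanged.

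To compare drug responses, we should express each group as a percentage of its own vehicle wells. The curves should then nearly coincide, with similar IC50 values, though the slower cells may look slightly more resistant because they divide less during exposure. Reading an extra plate when dosing begins lets us correct for that growth difference too.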